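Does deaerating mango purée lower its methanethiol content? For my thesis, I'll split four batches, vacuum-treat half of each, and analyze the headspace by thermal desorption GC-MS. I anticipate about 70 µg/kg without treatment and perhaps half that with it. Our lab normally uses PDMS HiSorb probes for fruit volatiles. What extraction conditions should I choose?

Borrowing the lab's probes is the natural first choice, but steel-cored probes can miss methanethiol added to mango purée at several times your expected level. Both treatments could look blank. Instead, hang a thin-film SPME device and one glass-jacketed PDMS stir bar in the headspace, since together they measure down to about 5 µg/kg. Give them 150 minutes at 40 °C. Results are mixed across labs, so spike treated and untreated purée with methanethiol by itself and confirm that you recover it. Then compare your batches using the film and bar.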